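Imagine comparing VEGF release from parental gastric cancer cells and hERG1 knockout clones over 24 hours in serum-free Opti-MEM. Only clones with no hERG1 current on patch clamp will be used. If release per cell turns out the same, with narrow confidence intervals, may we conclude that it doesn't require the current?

Any difference in release depends on how much current is removed and how much release needs it. Equal release is therefore informative only when removal is assured. With a blocker, that takes checking in incubated medium, since a saline dose of WAY 123,398 loses much of its effect in warm Opti-MEM. Here the gene is disrupted, loss of current is confirmed, and there is no drug to weaken. Read the null in the ordinary way: these cells don't require hERG1 current for VEGF release under these conditions.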